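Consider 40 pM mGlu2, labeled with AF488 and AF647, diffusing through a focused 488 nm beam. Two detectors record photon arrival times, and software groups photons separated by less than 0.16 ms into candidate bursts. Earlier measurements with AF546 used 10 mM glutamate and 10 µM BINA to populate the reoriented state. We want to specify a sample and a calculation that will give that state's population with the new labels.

A transit lasting t yields N = S + bt photons, where S comes from the receptor and b is the background rate. For a dilute ligand at concentration c, b = b₀ + kc, with k depending on excitation wavelength. BINA's contribution is tolerable at 10 µM near 532 nm but rises at 488 nm.

Background photons arrive about 1/b apart. As b approaches 1/(0.16 ms), roughly 6 kHz, they satisfy the search rule themselves, and real transits become hard to separate. Computing S = N − bt removes the average background but neither its noise nor its damage to detection.

We must therefore shrink c. Going from 10 to 1 µM cuts kc tenfold, whereas a saturated response barely changes. With 10 mM glutamate, 1 µM BINA should retain distinct bursts and full reorientation.

The evidence is qualitative and k is unreported, so measure blanks with and without BINA. Verify saturation at both doses with a green-excited reorientation sensor. Then calculate S per channel and condition, and obtain populations from the corrected FRET histogram.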